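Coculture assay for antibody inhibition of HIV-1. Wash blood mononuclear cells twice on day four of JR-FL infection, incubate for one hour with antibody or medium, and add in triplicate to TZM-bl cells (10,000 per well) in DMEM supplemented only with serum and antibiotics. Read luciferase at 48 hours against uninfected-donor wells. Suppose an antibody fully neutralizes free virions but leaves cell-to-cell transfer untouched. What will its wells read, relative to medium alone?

Luciferase in TZM-bl cells reports the arrival of Tat, whatever the route. If this assay gave a wrong answer despite clean controls, the likeliest form would be a fall in signal credited to inhibition of cell-to-cell transfer when the antibody had only removed free virus. Working backwards, uninfected-donor wells define background and medium wells define the total, but neither separates the routes. The unseen step is the release of new virions after washing, which continues throughout coculture.

The size of that contribution decides the matter. For the antibody to halve the signal, free particles would have to supply half of it. However, cell-free JR-FL attaches to and infects TZM-bl cells inefficiently without a polycation such as DEAE-dextran, which is routinely added for that reason in free-virus assays. This medium contains only serum and antibiotics, and there is no centrifugation onto the targets. The washes also remove the virus accumulated over four days, so newly shed particles build up from a low level under unfavourable conditions. Meanwhile, infected donor cells settle directly onto the reporters and deliver virus efficiently at contacts. Free virus should therefore account for only a small share, which could be confirmed by testing supernatant from washed donors in the same medium.

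The antibody wells should read close to medium alone, near 100% after background subtraction and with at most a small reduction, remaining well above the uninfected-donor wells. Keeping polycations out of the medium preserves that selectivity.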